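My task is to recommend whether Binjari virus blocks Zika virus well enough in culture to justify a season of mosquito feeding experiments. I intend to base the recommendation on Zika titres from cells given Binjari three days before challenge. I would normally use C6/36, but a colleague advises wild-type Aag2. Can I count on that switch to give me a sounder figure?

Yes, it avoids the severe damage. If I stay with C6/36, which lacks RNA interference, Binjari will take away over half the viability in roughly four days, probably making protection look better than it is. Matching cell numbers won't prevent that. Wild-type Aag2 cells keep their normal appearance, although they lose around a quarter of their viability. I should expect a weaker block, sometimes none. I'll get a stock cleared of resident viruses, infect at a multiplicity of 1, track viability through harvest and base my recommendation on those cultures.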